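Less urine after a concentrated milk drink seems to mean better rehydration. However, scoring intake minus urine counts stool water as retained, and poorly absorbed carbohydrate can increase that water enough to cancel the apparent benefit.

Similarly, heating polyamine-coated nanotubes in oxygen exaggerates the coating's weight, probably because the tubes burn along with it. Nitrogen analysis gives a more specific estimate. In both cases, a total includes something besides its namesake.

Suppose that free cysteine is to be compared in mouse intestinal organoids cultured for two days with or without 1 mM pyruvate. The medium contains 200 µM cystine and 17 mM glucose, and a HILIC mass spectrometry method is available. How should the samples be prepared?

The customary thiol cap, N-ethylmaleimide (NEM), risks another inflated total. Its equivalent of stool water or burning tubes is cysteine reversibly bound to pyruvate, which capping releases. Treated organoids could therefore appear falsely unchanged.

In high-cystine cancer cultures, even mild NEM extraction can conceal sequestration entirely. In organoids this is a suspicion to test. Extract matched samples in 80% methanol with and without 0.5 mM NEM. In the plain extracts, measure the pyruvate adduct, 2MTDC, and the irreversible cysteine–triose phosphate conjugates, 1DC and 3GC. Verify that the conjugates follow cystine supply and that triose phosphates stay constant. Falling conjugates, rising adduct and undiminished capped cysteine would indicate masking. Once validated, use the conjugates for the relative comparison of free cysteine.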